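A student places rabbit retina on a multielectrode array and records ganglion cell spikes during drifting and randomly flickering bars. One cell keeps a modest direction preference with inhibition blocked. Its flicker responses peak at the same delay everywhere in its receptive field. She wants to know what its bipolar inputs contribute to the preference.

These spikes pool many overlapping inputs, concealing each one's shape.

**1. Does uniform delay mean the inputs contribute nothing?** No. Unequal sizes, orientations or surrounds can nearly match unequal kinetics in producing selectivity, without distinctively marking the pooled map.

**2. What should her central experiment be?** She should image individual terminals' glutamate release during bar noise at several angles, then regress width, orientation, surround and timing against position along the preferred axis.

**3. How can she check the explanation?** It rests on simulations, so she should sum her fitted inputs and predict held-out motion responses.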